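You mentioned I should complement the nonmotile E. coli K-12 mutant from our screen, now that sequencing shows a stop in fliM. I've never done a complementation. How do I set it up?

Put a wild-type copy of fliM into the mutant on a plasmid and test whether it swims again in soft agar. If it does, and the empty vector doesn't help, the stop explains the defect.

I'd amplify the coding sequence from the parent strain with a proofreading polymerase and clone it into arabinose-inducible pBAD24, which supplies a ribosome binding site. Adjustable expression matters because too much FliM also impairs motility. Sequence the construct, then make four strains, selecting on 100 µg/mL ampicillin:

- The mutant with the fliM plasmid is your test.
- The mutant with empty vector should stay nonmotile.
- The parent with empty vector defines normal swimming.
- The parent with the fliM plasmid reveals any harm from overexpression.

Pour plates containing 1% tryptone, 0.5% NaCl and 0.3% agar, with ampicillin and 0, 0.002, 0.02 or 0.2% arabinose. Leave out glucose, which represses both the promoter and the flagellar genes. Stab fresh colonies halfway into the agar, testing three independent transformants per strain, with controls on the same plate. Incubate upright at 30°C and measure halo diameters at about 8 hours, continuing overnight if they're small. Use plates within a day of pouring, as drying slows swimming considerably.

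A halo approaching the parent's at any arabinose level counts as rescue, even without inducer, since leaky expression can be enough. Late, lopsided flares are usually revertants or suppressors.

If rescue is poor, try a finer arabinose range first. Next, suspect that the stop also reduces expression of the downstream genes in the fliLMNOPQR operon, and try a construct carrying fliM through fliR. If that fails, look for a second flagellar mutation, or repair the chromosomal stop by recombineering to see whether motility returns.

To skip cloning, ask whether a neighbouring lab has the ASKA collection. Its fliM clone uses chloramphenicol and IPTG and makes a quick first test, though the protein is tagged, so a failure would be inconclusive.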